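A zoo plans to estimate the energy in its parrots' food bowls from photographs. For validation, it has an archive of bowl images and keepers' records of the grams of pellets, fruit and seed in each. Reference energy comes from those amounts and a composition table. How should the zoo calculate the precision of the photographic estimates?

Begin with how a reference is made. For weights wᵢ and energy densities cᵢ, it is R = Σwᵢcᵢ. Overstating one weight by Δ raises R by E = cᵢΔ. The photograph is unchanged, so the residual, prediction minus reference, falls by E.

Now let k of n bowls carry such an error, with k small and E large. Mean absolute error climbs by approximately kE/n, and residual variance moves from s² to approximately s² + kE²/n. The agreement limits become bias ± 1.96√(s² + kE²/n). Once the second term dominates, unchecked scoring mostly measures the bookkeeping.

This happens in Nutrition5k, a benchmark of human meals, where under 1% of test dishes broaden the energy limits by a factor of up to ten. The equations hold for parrot food too, but that error rate cannot be assumed for the zoo's archive.

Since the error enters through a weight, inspect the weights. Without consulting predictions, flag impossible totals and unusual components, correct gross errors from the images, and recompute R. Score fixed predictions before and after to measure the distortion. Quote the corrected precision, accompanied by the original figure and the number of bowls revised.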